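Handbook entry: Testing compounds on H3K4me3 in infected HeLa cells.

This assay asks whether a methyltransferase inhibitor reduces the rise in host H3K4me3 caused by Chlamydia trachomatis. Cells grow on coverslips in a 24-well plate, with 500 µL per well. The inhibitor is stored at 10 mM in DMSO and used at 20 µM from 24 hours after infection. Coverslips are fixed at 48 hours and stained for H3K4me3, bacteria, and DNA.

The customary way to dose is to aspirate and add fresh medium containing drug or DMSO, but here that exchange itself removes part of the hypermethylation. Drug versus DMSO remains a valid comparison, yet the infection's effect is understated, and only undisturbed wells can expose the loss.

1. Assign triplicates to inhibitor, DMSO, untouched, and fresh medium only, for both infected and mock-infected cells. This fills the plate. Never drop the untouched wells, because they define the full phenotype.
2. Calculate the addition as well volume × final concentration / (stock concentration − final concentration). Here, 500 × 20 / (10,000 − 20) gives 1.0 µL.
3. At 24 hours, take about 100 µL from the well, mix in the stock, put it back, and rock. This spreads the drug evenly without feeding the cells. Repeat with DMSO alone for vehicle wells.
4. If a compound requires replacement, refresh its vehicle wells too and retain the untouched set. Keep volume, cell density, and feeding times constant between runs, since each affects the state of the medium.
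5. Mask inclusions, which also take up DAPI, and measure single nuclei. Only some become hypermethylated, so record both intensities and the percentage exceeding twice the uninfected mean for that condition.
6. Confirm hypermethylation in untouched infected wells. Compare them with fresh-medium wells to size the loss, and with DMSO wells to verify that dosing spared the phenotype. Only then compare inhibitor with DMSO.
7. Quantify inclusion fluorescence or infectious progeny, because a drug that restrains the bacteria can lower H3K4me3 indirectly.

Fresh medium may act by restoring iron and α-ketoglutarate to demethylases, but this is unproven. Step 3 is a reasoned precaution that has not been tested directly against replacement, so use step 6 to check it in your hands.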